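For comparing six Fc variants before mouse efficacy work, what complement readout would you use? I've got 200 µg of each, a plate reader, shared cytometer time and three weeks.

I'd measure C3 deposition on the actual target by flow cytometry, in both human and mouse serum. It captures activation at real antigen density, and fixed samples can wait overnight for the cytometer.

- Run eight threefold dilutions from 30 µg/mL in 50 µL duplicate wells. That uses about 5 µg per variant per run in each serum.
- Incubate for 30 minutes at 37°C with 10% human or fresh mouse serum, in buffer containing calcium and magnesium. Pilot the mouse serum from 2.5%, going up to 25 to 50% only if needed. Stop with cold EDTA, wash, stain with species-matched anti-C3 and fix.
- Include the parent antibody, an isotype control, no antibody and heat-inactivated serum for each species. Check target binding in parallel, so that binding differences don't pass for Fc effects.

Spend week one choosing serum concentrations, week two on three independent runs, and week three on repeats. Compare both EC50 and plateau with the parent, and use the mouse curves to choose for mice. With anti-capsular IgG1, the parent may be more active in mouse serum, so human serum alone can overstate a variant's advantage. Keep mouse serum on ice and use it the day it's drawn, as it loses activity quickly.

If cytometer time falls through, use a C3 deposition ELISA on coated antigen. If lysis is your intended mechanism, confirm the best two or three with a killing assay. C1q binding alone is less useful because it doesn't establish activation.

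Check each prep for aggregates first, ideally by size exclusion, because they activate complement and can give you a false winner.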